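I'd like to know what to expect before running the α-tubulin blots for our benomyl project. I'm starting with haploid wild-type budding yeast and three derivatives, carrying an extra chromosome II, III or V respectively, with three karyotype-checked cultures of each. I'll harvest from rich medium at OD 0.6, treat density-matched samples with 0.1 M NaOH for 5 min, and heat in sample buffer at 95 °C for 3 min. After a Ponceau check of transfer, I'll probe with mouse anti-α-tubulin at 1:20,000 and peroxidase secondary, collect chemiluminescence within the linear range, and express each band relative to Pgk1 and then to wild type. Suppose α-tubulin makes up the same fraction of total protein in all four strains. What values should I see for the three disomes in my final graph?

Let's write down what we plot: tubulin over Pgk1 in a disome, divided by the same ratio in wild type. We have fixed tubulin's share of total protein, so any departure from 1 must come from the measurement or the denominator.

Could extraction or detection do it? Disomes can differ in cell size and wall properties, so matched OD might deliver, as a rough guess, 10 to 20% more or less protein. But alkali followed by hot sample buffer recovers both of these proteins well, and a loading difference moves both bands together. Pgk1 is abundant and easily saturated, but we are collecting within the linear range. We would expect modest scatter from these steps.

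Now we ask whether Pgk1 itself stays constant. PGK1 lies on chromosome III, so that haploid disome has two copies where the other strains have one. Most yeast proteins follow gene dosage, with compensation mainly affecting surplus subunits of complexes. Pgk1 is a stable, monomeric enzyme, so we expect close to twice as much. Chromosome III is only about 3% of the genome, so the rise in total protein comes nowhere near offsetting that. Our ratio becomes 1 divided by 2, and even a rise of only 1.7-fold would give about 0.6, well beyond the likely scatter. Ponceau could still look even, since one band contributes little to a whole lane.

We should therefore see about 1.0 for disome II, about 0.5 for disome III and about 1.0 for disome V. The low value would repeat in all three cultures and look like a tubulin deficit relevant to benomyl, although it comes from the loading control. We should normalize to quantified total protein in each lane, using the Ponceau image if it is linear, or to a control encoded outside II, III and V. All three should then be near 1.0.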